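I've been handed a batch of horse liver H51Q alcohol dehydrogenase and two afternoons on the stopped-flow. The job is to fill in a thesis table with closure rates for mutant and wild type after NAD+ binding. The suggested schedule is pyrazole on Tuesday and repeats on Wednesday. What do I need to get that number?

Repeats would only sharpen the wrong number. H51Q's limiting rate is roughly 30 times lower with pyrazole than with trifluoroethanol because a ligand-specific step is slow, and I can't saturate that away. I need both traps, since constants for steps preceding their binding must agree.

Tuesday stays as 2–20 mM pyrazole. Wednesday becomes 4–30 mM trifluoroethanol by protein fluorescence, with both proteins and varied NAD+ each day. I'll fit both step orders globally and fill the table from the trifluoroethanol fit, marking closure as model-dependent.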